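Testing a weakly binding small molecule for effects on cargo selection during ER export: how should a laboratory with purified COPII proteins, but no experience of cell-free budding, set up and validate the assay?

Start with an established budding protocol using membranes from the same species as your coat, and validate it before adding compound.

1. Prepare yeast microsomes or digitonin-permeabilized mammalian cells (about 40 µg/mL). Wash with high salt to remove endogenous coat.
2. Assemble 50 to 100 µL reactions with roughly 10 to 20 µg/mL each of Sar1, Sec23/24 and Sec13/31, plus 0.2 mM GTP and an ATP regenerating system. Incubate for 30 minutes at 25°C for yeast or 30°C for mammalian membranes. If the compound may target the Sec24 B site, replace acetate with chloride in the reaction, final wash and protein stocks, since acetate binds there and could mask a weak ligand. For mammalian cells, use 20 mM HEPES pH 7.2, 110 mM KCl and 2 mM MgCl2.
3. Remove donor membranes at about 14,000 g, then pellet vesicles at 100,000 g. Blot against an input dilution series.
4. Require coat-dependent release of cargo, such as Sec22 or ERGIC-53, without ER residents such as Sec61 or ribophorin I. Omitting Sar1 or adding its GDP-restricted mutant should abolish release.
5. Reduce Sec23/24 until packaging is about half maximal, since excess coat can hide weak inhibition. Confirm sensitivity with a binding-site mutant or competing peptide.
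6. Titrate neutralized compound alongside an inactive analogue in three independent experiments, matching salt and solvent.

Selective inhibition means that your cargo falls relative to several using other sites, since blocking one site can also lower vesicle yield. If everything falls equally, or Sec61 or ribophorin I appears, suspect coat inhibition or membrane damage. If budding never starts, try cytosol to distinguish inactive proteins from poor membranes.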